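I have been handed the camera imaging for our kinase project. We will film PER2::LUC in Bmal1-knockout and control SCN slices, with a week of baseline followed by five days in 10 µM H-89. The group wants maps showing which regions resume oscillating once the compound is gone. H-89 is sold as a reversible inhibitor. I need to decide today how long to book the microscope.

The usual plan would be to swap the medium once and film the return, but that would probably leave me mapping silent knockouts. After prolonged H-89, these slices mostly need a second washout, although the inhibitor is reversible and controls restart immediately. A camera does not change that.

I will therefore book two weeks beyond treatment. I will move each insert to 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dish, and film at 36 °C for three to seven days. Then I will repeat the transfer, realign the field, and film for at least another week. Extra rinses on day one are an untested substitute.

Control and vehicle slices will get identical changes, and some knockouts will go into fresh H-89 each time to test handling. I will score repeated peaks in detrended traces against each slice's irregular baseline. The evidence is thin and the cause unknown, so I will tally recovery after each transfer before calling any region permanently silent.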